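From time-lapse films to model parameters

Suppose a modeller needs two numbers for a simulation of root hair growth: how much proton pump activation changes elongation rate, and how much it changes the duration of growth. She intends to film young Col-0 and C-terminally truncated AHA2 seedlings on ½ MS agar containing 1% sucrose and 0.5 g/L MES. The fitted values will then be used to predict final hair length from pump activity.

Parameters from these films would carry the plate's chemistry into the model. On this medium, truncation hairs initially elongate faster but stop around 100 minutes sooner and finish shorter than wild type, because the roots acidify their poorly buffered surroundings. With 10 mM MES, they finish longer than wild type. A model that treated early arrest as a fixed property of the pump would predict the wrong direction there.

She should film both genotypes at both MES concentrations, with a starting pH of 5.7, equal potassium and seedlings of equal age. Each hair is followed until it stops, giving its duration, final length and mean rate (length gained divided by duration). She then tests each quantity for a genotype-by-buffer interaction, with seedlings as replicates. Rate and duration on strong buffer must be measured, since greater length alone does not reveal which changed.

Wherever the genotype effect weakens or reverses, she should fit separate parameters for each medium and make buffering an explicit input to the model.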